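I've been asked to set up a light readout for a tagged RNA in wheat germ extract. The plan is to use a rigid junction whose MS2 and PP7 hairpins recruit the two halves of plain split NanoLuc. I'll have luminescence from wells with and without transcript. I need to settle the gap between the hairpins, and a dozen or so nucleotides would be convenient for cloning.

Light arises when both coat proteins bind one RNA and their enzyme halves join. Nearness alone doesn't ensure that. On one rigid scaffold in lysate, 3 nucleotides is bright, 11 is dark and 21 partly recovers, so my convenient gap is a risk in wheat extract too.

I'll check my extract by titrating RNA against negative controls, since excess dims the signal. Any change of reporter, scaffold or spacer would mean comparing several spacers by brightness. I'm starting with M-3-P: MS2 first, 3 nucleotides, then PP7, recruiting SmBiT and LgBiT respectively.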